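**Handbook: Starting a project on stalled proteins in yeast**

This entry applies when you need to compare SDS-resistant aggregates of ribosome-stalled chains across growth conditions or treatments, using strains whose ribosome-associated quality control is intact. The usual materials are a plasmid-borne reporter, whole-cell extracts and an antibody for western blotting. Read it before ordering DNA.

1. Choose HA-tagged Protein A ZZ and replace all lysines with arginine, because it escapes Ltn1 while staying abundant. Lysine-free GFP accumulates poorly and, stalled at rare arginine codons, can acquire alanine-threonine tails without visible aggregates.
2. Append a hammerhead ribozyme and in-frame GFP without a stop, so cleavage stalls ribosomes. Keep this combination, since its parts' contributions are untested.
3. Compare stop-codon controls with and without lysines, because a much weaker lysine-free band flags an unsuitable carrier.
4. Confirm a slow aggregate smear in untreated cells, since tailing alone proves no aggregation.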